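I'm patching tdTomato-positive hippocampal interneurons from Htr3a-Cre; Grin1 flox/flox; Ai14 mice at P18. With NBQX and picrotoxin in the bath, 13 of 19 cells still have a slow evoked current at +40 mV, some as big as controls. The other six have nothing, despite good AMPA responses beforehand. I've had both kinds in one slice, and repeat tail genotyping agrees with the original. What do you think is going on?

My best bet is incomplete Grin1 deletion, which is common with this driver. Ai14 recombines very easily, so tdTomato doesn't guarantee loss of both Grin1 alleles, and tail genotyping can't reveal that mosaicism. One surviving allele could support a substantial current.

First, apply 50 µM D-APV to a responding cell, then work through these possibilities:

- If APV blocks it, incomplete deletion is likeliest. Breeding Grin1 flox/null mice leaves Cre only one allele to remove.
- Receptors can outlast a late deletion, but this Cre starts embryonically, so don't count on older mice helping.
- If APV leaves it intact, check for incomplete GABA-A block, since those currents are outward at +40 mV. Use fresh 100 µM picrotoxin or add 10 µM gabazine.

Currents don't establish genotype, so check deletion with BaseScope against the floxed region alongside tdTomato labeling, with Cre-negative tissue as a positive control. Probes outside that region may still detect the deleted allele's transcript.

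Meanwhile, measure NMDA/AMPA ratios in every cell, and note layer and fill with biocytin, since failures may cluster in one subtype. Separately analyze cells below the lowest ratio in controls matched for age and lineage, because pooling dilutes effects. Check absolute currents too, since larger AMPA responses also lower the ratio. Red cells with normal ratios make useful within-slice controls. Budget three or four recordings per null cell, adjusting as you go.

If you need uniform loss, try a Dlx enhancer AAV-Cre, accepting broader interneuron targeting. Nkx2.1-Cre can delete Grin1 nearly completely, but targets a different lineage. Measure loss afresh with any new driver.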